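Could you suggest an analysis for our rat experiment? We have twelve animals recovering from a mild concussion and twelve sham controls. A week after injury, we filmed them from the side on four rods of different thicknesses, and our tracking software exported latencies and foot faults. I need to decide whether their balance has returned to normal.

Normal latency would not establish recovery, because a rat might haul itself along on its belly just as quickly, perhaps with few faults.

1. Have a blinded colleague mark each attempt as walked upright, crawled or failed.
2. Compute walks over total attempts per rat, retaining failures.
3. Compare groups on that score, then on latency and faults within each style. Cover all four rods, as differences could be limited to the middle sizes or the thinnest.
4. Check whether crawling actually costs time on a given rod. The idea comes from mice, where findings are mixed, and may not transfer.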